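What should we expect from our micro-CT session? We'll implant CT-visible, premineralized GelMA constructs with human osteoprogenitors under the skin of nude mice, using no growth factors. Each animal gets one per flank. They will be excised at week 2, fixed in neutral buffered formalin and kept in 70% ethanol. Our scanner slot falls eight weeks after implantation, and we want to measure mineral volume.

Eight weeks before a first reading sounds risky, since ongoing biology can overwrite an early state. Some yeast mutants lose their chromosome-pairing defect during a long arrest, probably because they go on making DNA breaks. And under mouse skin, these gels can lose their mineral after about week 5 unless BMP-2 is supplied.

That loss, though, needs the construct to stay in a living animal. Yours leave at week 2, within the first three weeks when mineral is detectable. Fixation ends cellular activity, and ethanol storage preserves mineral, so the next six weeks add no biological time.

Expect detectable mineral, representing the implants as they were at excision. Keep your slot, scan as usual, and report the volumes as week 2 values.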